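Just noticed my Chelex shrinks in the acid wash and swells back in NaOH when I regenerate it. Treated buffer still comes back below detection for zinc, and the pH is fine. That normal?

Yes, that's normal. Chelex shrinks when acid protonates its carboxylate groups, then swells as NaOH returns it to the charged sodium form and it takes up water. The volume can change about twofold. With zinc below detection and the pH where you want it, your regeneration is working, so carry on. If you regenerate in a column, just leave room for the bed to expand.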